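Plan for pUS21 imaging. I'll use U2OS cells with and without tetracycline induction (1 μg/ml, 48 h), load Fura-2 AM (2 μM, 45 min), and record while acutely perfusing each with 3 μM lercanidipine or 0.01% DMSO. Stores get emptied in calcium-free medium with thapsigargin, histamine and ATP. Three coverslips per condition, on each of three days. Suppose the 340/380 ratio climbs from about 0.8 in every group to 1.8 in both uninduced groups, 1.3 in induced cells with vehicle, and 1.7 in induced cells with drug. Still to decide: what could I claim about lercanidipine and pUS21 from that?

Lercanidipine is a dihydropyridine, and these absorb and can fluoresce under the near-ultraviolet light used to excite Fura-2. Since it is present during recording, it could in principle shift the ratio without changing calcium. To explain this result, though, it would have to add about 0.4 to the peak in induced cells while adding nothing to their baseline, or to either the baseline or the peak in uninduced cells. The same 3 μM is present in both, so an optical effect should show in both. The matching values of 0.8 and 1.8 put that aside. They also argue against the drug simply boosting calcium release in any cell.

The rises are 1.0 in both uninduced groups, 0.5 after induction, and 0.9 after induction with drug. Induction therefore halves the response, and lercanidipine recovers about 80% of the deficit. Those figures describe ratio changes, since the ratio is not linear in calcium concentration. With no external calcium, the signal comes from intracellular stores, so blocking entry through L-type channels would not explain it. Adding the drug acutely, after 48 hours of induction, also leaves little time for the amount of pUS21 to change.

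I'll average cells within each coverslip, treat day as a block, and test the interaction between induction and drug, showing all three days separately.

Provided the pattern holds across days, I can claim that acute 3 μM lercanidipine largely restores the releasable store calcium lost on pUS21 induction in U2OS cells, with no detectable effect on the response of uninduced cells. That is consistent with inhibition of a pUS21-mediated calcium leak, and I'll word it that way, since the experiment measures function and does not measure binding.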